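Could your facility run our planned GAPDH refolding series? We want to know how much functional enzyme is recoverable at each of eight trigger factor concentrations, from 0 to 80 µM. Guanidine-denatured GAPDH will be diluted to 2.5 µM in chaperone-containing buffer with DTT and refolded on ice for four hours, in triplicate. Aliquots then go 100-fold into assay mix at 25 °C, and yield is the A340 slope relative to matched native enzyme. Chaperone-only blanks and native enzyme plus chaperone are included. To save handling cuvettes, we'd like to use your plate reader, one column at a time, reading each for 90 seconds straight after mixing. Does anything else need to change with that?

The shorter light path in a well cancels in your ratio, provided samples and native enzyme have equal volumes. Reading by column staggers the samples by minutes, which is little against four hours, and your controls cover both background activity from trigger factor and its effect on folded GAPDH.

What those controls cannot represent is enzyme that is still on its way to folding. After four hours on ice, the inactive material may be quite different at the two ends of your series. Without chaperone, much of it may be aggregated and permanently lost. At 80 µM, a 32-fold excess, much may instead be held on trigger factor, still able to fold but repeatedly rebound before it can assemble into tetramers. The cold is likely to slow that assembly further.

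Your assay then lowers trigger factor to at most 0.8 µM and warms the sample, favouring release and folding. But ninety seconds is probably too short for subunits at 25 nM to find partners. Held enzyme would therefore score as lost, and the curve could fall at high chaperone concentrations even where the most enzyme had been preserved. Native GAPDH plus chaperone would look normal throughout, since it has no folding to do. Even a straight trace would offer little reassurance, because recovery over hours barely bends a 90-second slope. Cuvettes would have the same problem.

Since you want recoverable yield, I would first run just 0, an intermediate concentration and 80 µM. After the ice step, dilute portions tenfold into substrate-free buffer with DTT at 25 °C, easing chaperone binding while leaving enough GAPDH to assemble. Assay immediately and at intervals over about four hours, keeping the overall dilution at 100-fold and treating native enzyme identically. If relative activity stays flat, run the series as written. If it climbs, follow it to a plateau and give every sample that recovery period before its 90-second read. The plate reader is suitable either way.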